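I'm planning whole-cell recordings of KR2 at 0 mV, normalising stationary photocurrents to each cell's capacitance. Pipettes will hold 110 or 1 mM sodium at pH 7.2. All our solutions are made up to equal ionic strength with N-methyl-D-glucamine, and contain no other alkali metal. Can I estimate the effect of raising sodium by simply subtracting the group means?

Best answer: Unequal cell size is the usual worry, but your normalisation handles that. Subtraction also relies on the stand-in ion doing nothing, because an active one would inflate the baseline and shrink your effect.

That can happen with KCl. KR2 can pump potassium weakly, and probably owes it a small spectroscopic O signal. Findings are mixed, so KCl users should check against potassium-free buffer with equal sodium. They also shouldn't read absent O as proton pumping, since its amplitude can change without transport changing.

You, however, have no potassium, your bulky substitute isn't transported, and you are measuring current directly. Go ahead and subtract the 1 mM mean from the 110 mM mean, treating cells as replicates and reporting a confidence interval.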